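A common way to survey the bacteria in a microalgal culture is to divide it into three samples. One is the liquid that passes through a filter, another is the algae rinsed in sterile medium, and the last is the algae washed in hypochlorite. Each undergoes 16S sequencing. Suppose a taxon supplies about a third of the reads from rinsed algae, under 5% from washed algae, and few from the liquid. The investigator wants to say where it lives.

Calling this taxon a surface dweller could misclassify an endosymbiont. An internal bacterium can decline this much, possibly because bleach damages DNA inside the host or because the bacterium has an abundant extracellular stage. Evidence is limited, and the DNA damage is unproven. True surface bacteria also decline, so the ratio cannot measure the share living inside. Give both percentages and, because the taxon is enriched over the filtrate, report it as closely associated, with location unresolved. Establish location by taxon-specific fluorescence in situ hybridization and confocal imaging.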